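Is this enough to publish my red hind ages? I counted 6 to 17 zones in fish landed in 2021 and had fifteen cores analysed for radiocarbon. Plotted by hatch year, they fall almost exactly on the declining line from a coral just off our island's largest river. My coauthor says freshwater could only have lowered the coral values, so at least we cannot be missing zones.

You could still be missing zones. Corals near rivers can read higher than local fish, and a high line reaches each value later, so cores that match it have been aged too young. The shortfall is roughly (coral − local otolith Δ14C)/|slope|, or about two years for 5‰ at 2.3‰ annually.

Measure the gap before submitting. Find 25 to 30 adult otoliths with capture dates spanning three decades and several sites, and analyse their outermost 0.2 mm. Fit those values against their formation midpoints, compare that line with the coral, and recheck your cores against it.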